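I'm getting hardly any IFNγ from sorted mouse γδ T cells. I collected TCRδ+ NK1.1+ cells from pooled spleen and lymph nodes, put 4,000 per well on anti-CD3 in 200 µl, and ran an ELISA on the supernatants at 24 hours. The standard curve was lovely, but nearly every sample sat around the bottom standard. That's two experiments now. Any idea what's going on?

Most likely you have too few cells in too much medium. Try 20,000 in 100 µl in round-bottom wells, or 10,000 in 50 µl, for 48 hours. Coat with 5 µg/ml anti-CD3 and add 2 µg/ml anti-CD28 and 50 U/ml IL-2.

Check your strain too. NK1.1 favours IFNγ-biased γδ cells in C57BL/6J but can favour IL-17-biased ones in FVB/n, where I'd sort CD27+ cells instead. Outside B6, test leftover supernatant for IL-17A.

Anti-CD3 alone may also be a weak stimulus, as B6 NK1.1+ γδ cells respond much better to IL-12 plus IL-18. Include a well with 10 ng/ml of each and another with PMA and ionomycin.

If only those controls work, the problem is TCR stimulation. If they fail too, suspect the wrong subset or sort damage. Check viability the next morning, and use a 100 µm nozzle, collecting into serum-rich medium.

If you can't get more cells, switch to ELISpot, which suits 4,000 per well.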